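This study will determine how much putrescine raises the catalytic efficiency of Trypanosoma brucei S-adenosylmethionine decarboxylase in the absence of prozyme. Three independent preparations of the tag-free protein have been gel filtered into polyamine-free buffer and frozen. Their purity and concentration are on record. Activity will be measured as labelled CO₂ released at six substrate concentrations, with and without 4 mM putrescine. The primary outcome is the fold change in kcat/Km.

Only rates from enzyme preincubated before substrate addition will enter the primary analysis. Abundant putrescine does not ensure prompt activation, and this protein is reported to reach maximal stimulation after two hours at 37°C with no change in basal activity. Reactions started with untreated stock would average over a rising rate and bias the outcome downward. Even their late slopes could be too low.

**Timing.** Because neither the minimum wait nor the size of that bias is established, we will first run short assays on both arms after preincubations of 0, 30, 60, 120 and 180 minutes. If the rise looks exponential, we will fit v(t) = v∞ − (v∞ − v₀)exp(−kt), where t is preincubation time, v₀ is the starting rate and v∞ is the plateau. We will retain two hours provided it is at least 3/k, the time to 95% of the increase. The putrescine-free rate must also stay level. If it decays, which would inflate the outcome, we will shorten the wait and report any incomplete activation.

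**Reactions.** Enzyme will be prepared at 30 µM in 50 mM HEPES (pH 7.2) containing 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Paired tubes will receive 4 mM putrescine or buffer, and both will stand capped at 37°C for the chosen period. A small addition of prewarmed labelled substrate will start each reaction, with putrescine held at its existing concentration. Tubes will be sealed immediately with their CO₂ traps and acidified while release is still linear.

**Estimation.** Blank-corrected rates will be fitted against substrate concentration to obtain kcat/Km for each arm. We will divide the value with putrescine by the value without it for each preparation, and report all three ratios alongside the preincubation time. We expect an increase on the order of 20-fold.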